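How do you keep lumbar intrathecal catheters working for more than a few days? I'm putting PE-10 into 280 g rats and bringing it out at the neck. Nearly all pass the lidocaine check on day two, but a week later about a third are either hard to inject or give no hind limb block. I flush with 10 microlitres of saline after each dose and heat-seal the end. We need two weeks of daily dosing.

The likeliest culprit at a week is a fibrous sheath around the tip. Finer, softer tubing helps most, so I'd switch to a 32 gauge polyurethane intrathecal section joined to a larger external line. Implant it aseptically, and flush daily with sterile preservative-free saline, including before dosing starts.

Hard injection can also mean a kink or precipitated drug. Resistance that changes with posture suggests a kink, while failures mainly in drug animals suggest precipitation. Measure your dead space, because PE-10 holds about 0.6 microlitres per centimetre and 10 may not clear a long line. Flush that volume plus a few microlitres, and use a steel plug, since repeated sealing and cutting shortens the tubing.

Easy injection without block suggests migration or a leak. Anchor a bead on the tubing to the fascia at the entry site, leave a slack loop under the skin, and protect the end from cage mates.

Before changing everything, inject dye through a few failed catheters at necropsy, which will distinguish these causes. Repeat the lidocaine check after the last dose and implant about a third extra until losses improve. If steady exposure suits your drug, a two-week osmotic pump is a good fallback.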